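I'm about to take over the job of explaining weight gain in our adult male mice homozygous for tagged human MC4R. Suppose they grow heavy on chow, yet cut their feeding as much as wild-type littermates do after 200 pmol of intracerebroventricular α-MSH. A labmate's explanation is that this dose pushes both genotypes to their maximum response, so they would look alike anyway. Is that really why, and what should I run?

That explanation is possible, but it hasn't been demonstrated. What I can rely on is the pattern: males like ours respond normally to about 200 pmol and fail to respond to about 40 pmol, while littermates respond to both. I don't need to settle the reason to design the test.

I'll give each genotype vehicle, 40 pmol and 200 pmol of α-MSH, injecting two hours before the lights go out. I'll divide the next five hours' intake by the same mouse's intake for those hours the day before, then test the genotype-by-dose interaction. Everything rests on the low dose working in littermates, so I'll raise it if necessary.

If the knock-ins lag only at the low dose, I'll report reduced α-MSH sensitivity as a candidate contributor to their weight. Human MC4R is roughly tenfold less sensitive to α-MSH than mouse MC4R for Gs activation in cells, but our tag or surface expression could also contribute. My next step will then be to compare both receptors in a direct G protein activation assay.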